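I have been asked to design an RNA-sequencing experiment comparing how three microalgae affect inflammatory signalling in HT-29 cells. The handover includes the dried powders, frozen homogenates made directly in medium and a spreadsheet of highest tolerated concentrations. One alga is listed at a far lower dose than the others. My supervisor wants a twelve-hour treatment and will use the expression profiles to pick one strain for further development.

Everything downstream rests on those doses, and they came from unwashed powder. Growth-medium residues could be setting the limits. If so, I might underdose one alga by orders of magnitude and call it inactive, or sequence a response to residue. I cannot rescale the spreadsheet, since each powder is affected differently, and spinning the frozen stocks will not remove dissolved material.

I will remake all three. Each gets two gentle washes at 10% w/v in isotonic medium, with the slowest spin that pellets it. Only then will I restore the volume, bead-homogenise at 4°C, check breakage and clear at 200 × g for 10 minutes.

Next I will titrate old and new extracts tenfold from 1% to 0.0001% for all twelve hours, refine the thresholds and confirm viability at half the washed limits.

I should not assume salts are responsible, as that is unproven. I will test the washes at matching doses, rewash if the last is toxic and compare protein and pigment for losses. Soluble anti-inflammatory compounds might wash out too, so both fractions belong in my pilot.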